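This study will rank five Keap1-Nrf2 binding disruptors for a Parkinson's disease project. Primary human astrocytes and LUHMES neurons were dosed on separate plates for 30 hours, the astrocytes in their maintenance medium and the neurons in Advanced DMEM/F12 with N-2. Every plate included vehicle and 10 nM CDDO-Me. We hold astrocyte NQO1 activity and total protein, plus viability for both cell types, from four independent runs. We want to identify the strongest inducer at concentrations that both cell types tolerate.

The astrocytes that supplied the NQO1 readings stayed in maintenance medium. Advanced DMEM/F12 becomes a concern when astrocytes are moved into it, as in co-culture or medium conditioning, because it can raise basal Nrf2 activity until Keap1-directed compounds appear inactive. Here it touched only the neurons, which contribute only viability data. The usual comparison with vehicle is therefore appropriate, and no comparison of media is needed.

We will confirm that NQO1 rates lie within the assay's linear range, divide them by total protein, and average technical wells. Fold induction will be treated activity divided by vehicle activity on the same plate, with CDDO-Me serving as the positive control. Each independent run will count as one replicate.

We will analyze log activity with run as a blocking factor and report fold changes with 95% confidence intervals. Concentrations that reduce either cell type's viability below 80% of vehicle will be excluded from the ranking. Compounds will then be ordered by their greatest induction among the remaining concentrations.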